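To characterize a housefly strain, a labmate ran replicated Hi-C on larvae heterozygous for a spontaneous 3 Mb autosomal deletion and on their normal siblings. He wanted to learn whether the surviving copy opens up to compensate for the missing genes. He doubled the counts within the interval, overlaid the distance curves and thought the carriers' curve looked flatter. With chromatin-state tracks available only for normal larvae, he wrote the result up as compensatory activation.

The curve cannot establish activation. Doubling counts moves a log-log curve upward without changing its slope, and it ignores the fact that housefly homologs pair. The surviving segment has lost its physical partner. Although subtracting inter-homolog contacts would steepen decay, simulated chromosomes that refold alone show shallower decay with their states unchanged, apparently because they bend more freely. That evidence comes from a single whole-chromosome model. A short interval between paired flanks is untested, so he must simulate his own geometry.

First, he should redo the measurement. He should downsample raw cis counts to equal regional coverage and balance chromosomes individually, leaving out the first two diagonals. Using 25 kb bins, he can regress log median signal on log separation over 50–375 kb, adjusting to the linear range. The carrier-sibling difference should exceed differences among intact regions and survive other replicates and normalizations.

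Next comes the missing control. He should represent the interval and its flanks as self-avoiding, semiflexible copolymers, with one state-labelled bead per 10 kb. Drosophila values offer a starting point: 105 nm beads, bending rigidity of 1.5 kT, same-state contact energy of −0.1 kT and density of 0.009 bp/nm³. For siblings, the homologs start together, tethered at about 100% of active, 75% of Polycomb and 50% of remaining beads. For carriers, one homolog lacks the interval, while flanking tethers and all surviving labels stay the same. He must run the dynamics anew, since discarding contacts from paired structures, or phasing sibling reads, allows no refolding. A few hundred trajectories each, scored for contacts within 160 nm, provide slopes fitted like the real ones.

Lastly, he should divide both sets of curves by state. Flattening shared by inactive chromatin and matched by the simulation would fit partner loss. Extra flattening in active chromatin would make compensation worth testing directly with expression data.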